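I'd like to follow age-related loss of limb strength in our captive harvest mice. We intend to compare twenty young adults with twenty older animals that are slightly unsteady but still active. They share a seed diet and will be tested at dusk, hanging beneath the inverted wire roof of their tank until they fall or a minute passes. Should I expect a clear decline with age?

Think first about how many ways there are to pass that test. If one capacity fades while another can deliver the same result, measuring only the result understates the loss. Bacteria lacking the enzyme DsbA illustrate this. Some proteins that it normally equips with disulfide bonds get them anyway, probably from air, so counting finished bonds makes the enzyme seem unimportant.

For your animals, the fading capacity is grip, and the reserve would be other ways of using the wire. Neurologically impaired house mice can match normal hang times, probably by staying motionless, hooking their hind paws and wrapping their tails. I can't promise that harvest mice do so, but their prehensile tails make me suspicious. You could see no decline and wrongly infer that strength is preserved.

Film your first animals with feet and tail visible, and compare movement, hooking and wrapping between ages. If the old ones hold on differently, or most animals last the minute, move to a single rod where they must pull up their hindquarters and travel. House mice get 3 mm, but yours will probably need something thinner to prevent walking. Run three 60-second trials over padding, count reaching a post as success, and keep scoring tail use, since it may help them there too.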